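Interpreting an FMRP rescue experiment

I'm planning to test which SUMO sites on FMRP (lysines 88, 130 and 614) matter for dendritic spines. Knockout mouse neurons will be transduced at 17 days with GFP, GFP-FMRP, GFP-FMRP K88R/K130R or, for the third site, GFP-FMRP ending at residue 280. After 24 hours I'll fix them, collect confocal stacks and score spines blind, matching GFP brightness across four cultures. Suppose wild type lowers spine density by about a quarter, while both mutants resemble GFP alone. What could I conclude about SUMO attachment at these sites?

I need to ask what each mutant loses besides SUMO attachment. Ending FMRP at residue 280 removes K614, but also more than half the protein, including essentially all of KH2, the nuclear export signal, the regulatory phosphorylation region and the RGG box. That fragment should be badly impaired in RNA binding and polyribosome association, and may accumulate in the nucleus. I'd expect it to fail even if K614 were never modified, and matching GFP brightness cannot correct for missing domains.

Could K88R/K130R also damage RNA binding directly? It would have to do so severely to abolish rescue. These substitutions preserve charge and lie outside KH1, KH2 and the RGG box, so I think that is unlikely. They do block other lysine modifications, which is a reason to confirm the SUMO link biochemically, but this is a reasonably specific test.

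I would conclude that K88, K130 or both are needed for the reduction in spine density, which supports a role for N-terminal SUMO attachment without separating the two sites. I could conclude nothing about SUMO at K614, since the truncation shows only that residues 1–280 are insufficient. To test that site, I'd use full-length K614R, which may well rescue normally. I'd add the single K88R and K130R mutants, and confirm that the double mutant loses SUMO conjugation while still reaching dendrites.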